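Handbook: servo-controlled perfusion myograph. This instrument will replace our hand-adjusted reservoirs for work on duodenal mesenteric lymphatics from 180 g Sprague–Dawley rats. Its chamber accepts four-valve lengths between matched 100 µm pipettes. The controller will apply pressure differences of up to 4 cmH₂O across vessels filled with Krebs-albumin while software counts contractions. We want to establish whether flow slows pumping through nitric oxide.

1. Cut two-valve segments, whatever the chamber accepts. Most slow with flow, whereas three- or four-valve lengths rarely do at these gradients, probably because shear is too low.
2. Record two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, to vary flow at constant mean pressure.
3. Repeat in the same vessel after 20–30 minutes of 100 µM bath L-NAME, which abolishes the slowing by blocking nitric oxide synthesis.
4. Reserve 1 mM luminal L-arginine for work requiring long segments. It usually permits a response but often defeats the blockade, so omit it here.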